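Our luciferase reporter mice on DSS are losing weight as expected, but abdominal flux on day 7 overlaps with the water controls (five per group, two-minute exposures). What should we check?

My first suspicion is that colonic light is being absorbed or swamped by background, since the weight loss suggests the DSS is working.

- Shave the abdomen, image supine, and use a tight lower abdominal ROI.
- Give 150 mg/kg luciferin subcutaneously and image serially for 30 minutes, since dehydrated, cold mice can peak late.
- Check raw counts. Below roughly 600, use f/1, larger binning and five minutes.
- Consider timing, as inflammation can peak two or three days after DSS withdrawal.

The deciding test is to image opened, rinsed colons immediately at the endpoint, about ten minutes after injecting luciferin. Brighter DSS colons mean the signal was masked in vivo. If they still overlap despite shortening and histological colitis, the reporter is unsuitable, and I'd follow fecal lipocalin-2 instead.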